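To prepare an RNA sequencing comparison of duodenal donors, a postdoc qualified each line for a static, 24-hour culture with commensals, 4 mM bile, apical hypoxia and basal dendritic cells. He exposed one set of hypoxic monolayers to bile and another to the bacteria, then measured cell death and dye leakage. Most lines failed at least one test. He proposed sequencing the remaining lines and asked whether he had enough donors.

The donor count should wait, because these exclusions may be wrong. Bile and commensals can each destroy a hypoxic monolayer yet preserve it when combined. He never tested the condition he intends to sequence.

He should requalify every line with dendritic cells and final oxygen conditions, crossing 0, 2, 4 and 8 mM bile salts (4:1 with phosphatidylcholine) with the presence or absence of his inoculum. Sterile aerobic wells at 0 and 4 mM will isolate oxygen's role.

The readouts are live/dead staining, basal cytokines, viability qPCR for each strain, and Lucifer Yellow permeability, calculated as basal volume × basal concentration / (area × time × apical concentration). A line qualifies when its combined wells match the viability and barrier of hypoxic wells lacking both additions, within replicate variation. Single-component failures exclude nobody. Damaged combined wells need their inoculation verified.

He should then choose the shared passing dose nearest 4 mM and recount his donors. This protection has little evidence across donors, so each line needs its own check.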